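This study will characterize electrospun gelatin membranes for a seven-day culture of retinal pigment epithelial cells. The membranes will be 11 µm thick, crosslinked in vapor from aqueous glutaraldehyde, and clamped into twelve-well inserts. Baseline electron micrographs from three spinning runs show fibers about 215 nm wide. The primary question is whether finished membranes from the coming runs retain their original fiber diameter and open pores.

Because humid vapor can fuse unprotected gelatin, we will spin it onto 175 µm of polyvinylpyrrolidone (PVP) fibers, which appear to absorb the moisture. Intact stacks will spend 90 minutes enclosed over 25% glutaraldehyde in a fume hood, then be clamped dry, soaked to remove the PVP, quenched and washed. We will report the change in mean diameter across crosslinking, using about 100 fibers per stage. Unthickened gelatin above a collapsed PVP film will count as success. Since the benefit remains unquantified, unbacked mats will receive identical treatment.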